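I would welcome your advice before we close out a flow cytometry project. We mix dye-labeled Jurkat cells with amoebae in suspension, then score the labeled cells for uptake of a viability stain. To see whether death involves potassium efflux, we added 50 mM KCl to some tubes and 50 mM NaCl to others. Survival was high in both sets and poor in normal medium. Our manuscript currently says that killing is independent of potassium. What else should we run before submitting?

That sentence could reject a real potassium requirement simply because both treatments were near maximal protection. Sodium chloride can suppress most amoebic killing at 50 mM, and choline chloride can protect as well. Potassium might work at a third of the sodium dose and still look the same in your tubes.

First, replace the single dose with a full series for every salt. Use KCl, NaCl and choline chloride at six doubling concentrations ending at 50 mM added, plus no addition. Include potassium sulfate at six ending at 25 mM, which matches potassium without chloride. Write down the medium's own potassium content.

Second, add salts immediately before mixing in amoebae, and stain at about one hour. Use counting beads, since fully lysed or ingested targets vanish from the gate. Prepare amoeba-free tubes at every dose to subtract background death and eliminate harmful concentrations. Rescale so that killing without supplement equals 100%.

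Third, estimate each half-inhibitory concentration from killing = B + (100 − B)/(1 + (c/IC50)^h). Use added cation for c, and fit the bottom plateau B and slope h. Present the plateaus and confidence intervals.

Fourth, base your claim on each control's IC50 divided by that of KCl. You can report selective protection if these ratios reliably exceed one and sulfate tracks KCl. Wide intervals spanning one leave the question open.

Fifth, do mechanistic work where the curves are furthest apart, near √(IC50 of KCl × IC50 of the strongest control) if their shapes match. Both organisms encounter the salt, so knock down Jurkat channels or pretreat the Jurkat cells with blockers and wash. Establish that potassium drops before membranes fail, and use thallium flux to see whether control salts dampen channel activation.

Few cell lines have been characterized this way, so let your own curves determine which control is stronger.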